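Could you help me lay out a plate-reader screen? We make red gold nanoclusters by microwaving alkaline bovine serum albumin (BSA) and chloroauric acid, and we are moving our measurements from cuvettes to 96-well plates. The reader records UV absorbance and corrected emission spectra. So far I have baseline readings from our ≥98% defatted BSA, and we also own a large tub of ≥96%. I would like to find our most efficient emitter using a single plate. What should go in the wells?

Spend the plate on a palmitic acid series. Simply comparing your two bottles would probably favor the defatted one, but would miss that albumin gives brighter clusters when it carries fatty acids. Restoring six per protein should add roughly 25% to your present yield in relative terms.

1. Set the ≥96% tub aside, since low purity carries the biggest penalty. If you can borrow ≥98% BSA that has not been defatted, include it, as it is the best grade to use unmodified.

2. Prepare each batch in a vial. Stir 1 mL of BSA at 40 mg/mL with 1 mL of 10 mM chloroauric acid for 90 seconds, then with 0.2 mL of 1 M NaOH for 90 seconds. Heat for 10 seconds at 150 W and let it stand for 20 minutes.

3. Immediately take four 0.5 mL portions of the defatted batch. Each holds about 9.1 mg of protein. Dosing at this stage works about as well as dosing beforehand.

4. Add 0, 2.3, 4.7 and 14 µL of palmitic acid at 15 mg/mL in ethanol, giving 0, 1, 2 and 6 equivalents. Bring every addition to 14 µL with ethanol so that solvent cannot explain a difference.

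5. Keep the tubes at 4 °C and read them together, ideally around the fourth day, when undialyzed samples are brightest.

6. Load equal volumes of dilute samples, blanks and tryptophan into a UV-transparent plate suitable for fluorescence. Use 280 nm for both absorbance and excitation. Integrate the clusters' 650 nm band without the protein emission, and integrate tryptophan's own band for the reference.

7. Compute QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)² from blank-corrected emission areas I, absorbances A and refractive indices n, with r indicating tryptophan.

Adopt six equivalents if the yield climbs across the series. Trust that trend above a small difference between bottles, and recheck it if you change supplier or heating, since its generality is uncertain.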